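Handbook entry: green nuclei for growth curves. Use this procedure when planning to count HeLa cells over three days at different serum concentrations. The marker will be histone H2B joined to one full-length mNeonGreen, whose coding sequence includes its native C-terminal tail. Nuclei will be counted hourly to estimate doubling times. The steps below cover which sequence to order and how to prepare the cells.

The tail needs attention when the 11th strand of split mNG3A is repeated, because native arrays on H2B in HeLa cells are little brighter than a single strand. This marker is one intact protein. It has no repeated strands and needs no separate fragment, so ordinary cloning is appropriate.

1. Order the mNeonGreen sequence unchanged, tail included. The intact protein is already bright as it stands.
2. Join it in frame to H2B through a short flexible linker, and sequence the insert to exclude cloning errors.
3. Select a stable population with moderate expression, so that the label persists as cells divide.
4. Confirm that fluorescence follows chromatin and that growth resembles that of the parental cells, since doubling time is the readout.
5. Choose the lowest exposure that separates neighbouring nuclei, which limits light damage over three days.
6. Seed equal cell numbers at each serum concentration for a fair comparison, and begin counting with the unmodified fusion.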